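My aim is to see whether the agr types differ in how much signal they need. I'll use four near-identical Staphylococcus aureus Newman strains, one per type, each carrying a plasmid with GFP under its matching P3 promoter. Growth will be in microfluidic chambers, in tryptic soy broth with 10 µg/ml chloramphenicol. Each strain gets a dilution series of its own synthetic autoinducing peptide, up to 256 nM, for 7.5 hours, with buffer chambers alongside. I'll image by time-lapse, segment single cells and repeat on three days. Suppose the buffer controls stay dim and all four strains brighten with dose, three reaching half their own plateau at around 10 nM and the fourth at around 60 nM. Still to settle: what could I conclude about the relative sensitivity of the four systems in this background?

The fluorescence reports mature GFP per cell, which reflects P3 activity together with plasmid copy number and dilution by growth. Differences in promoter strength or copy number could make one strain brighter, but a simple scaling cancels when each curve is referred to its own plateau. If the four systems were equally sensitive, the expected result would be curves of perhaps different heights with similar midpoints. Autofluorescence would not rise with peptide dose.

Peptide made by the cells could also drive the reporter, if these strains retain synthesis. However, the dim buffer chambers show that they do not activate themselves appreciably, and a small peptide escapes a perfused micrometre-scale chamber quickly. Secretion after induction might steepen the curves somewhat, but is unlikely to explain a sixfold separation.

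The dose axis deserves a brief look too. For the fourth strain really to match the others, about five sixths of its peptide would have to be missing or inactive, far beyond ordinary errors in the content of a characterised synthetic stock. The top dose is only about four times that strain's midpoint, giving roughly 80% saturation for a hyperbolic response and 95% with a Hill coefficient of two. Its plateau is therefore the least precisely defined, but underestimating it would lower the apparent midpoint and understate the difference.

The supported conclusion is that, in this Newman background and under these conditions, three systems have similar sensitivity to their own peptides, while the fourth needs about six times as much for half-maximal P3 output, roughly 60 nM against 10 nM. This is the functional sensitivity of the whole circuit over 7.5 hours. It does not assign the difference specifically to AgrC binding affinity, or establish which type would activate first in culture, since that also depends on peptide production.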